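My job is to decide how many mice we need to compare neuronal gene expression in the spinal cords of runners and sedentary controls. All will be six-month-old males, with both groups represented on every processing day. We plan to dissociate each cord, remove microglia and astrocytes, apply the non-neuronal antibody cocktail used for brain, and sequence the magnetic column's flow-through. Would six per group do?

Batch effects come to mind first, but sharing each day between groups keeps them separate from exercise.

Before counting replicates, I need to know what one contains. These cells will be collected because they fail to stick, and unwanted cells with too little label fail to stick just as well. If their share varies at random, I lose power. If it varies with treatment, I get a bias that no number of mice will remove. Should running alter the cord's vessels or myelinating cells, their transcripts could look like a neuronal response.

In adult brain, this cocktail reaches at least 90% purity in some hands and leaves endothelium or oligodendrocytes in others. For cord I can only suspect the same, so a pilot comes first, with RT-qPCR for Pecam1, Cldn5 and Olig2 relative to Map2. Persistent endothelium would call for trying 10 µL of CD31 MicroBeads alongside the anti-biotin beads, and persistent oligodendrocytes for anti-O4 depletion ahead of the cocktail, followed by another marker check.

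I also can't borrow a yield, since protocols give anything from about 24,000 cells to 450,000 or more. If a cord supplies under roughly 100 ng of RNA, every sample gets the same low-input library method. I'll set the group size once I know how purity and recovery vary.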